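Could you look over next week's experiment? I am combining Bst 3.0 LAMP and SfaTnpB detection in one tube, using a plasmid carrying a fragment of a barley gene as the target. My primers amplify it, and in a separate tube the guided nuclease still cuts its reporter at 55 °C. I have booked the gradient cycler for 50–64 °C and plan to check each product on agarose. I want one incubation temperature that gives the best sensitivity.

Move the gradient down to 42, 44, 46, 48, 50, 52 and 54 °C. Your 55 °C check supplies only a ceiling, and the full mixture can fail there. Since every activated SfaTnpB cuts many reporters, keeping it working matters more than making abundant DNA.

1. Run the complete mix with about 1,000 plasmid copies and a no-template partner at each temperature. Score the fluorescence difference. Agarose would send you too hot, as a bright reaction may have no ladder.

2. Give the nuclease a fixed dose of heat-inactivated amplicon alone, with primers, with polymerase and with both.

3. If cleavage drops, try a third as much primer and about 30% less polymerase and other LAMP reagents. Hold nuclease at 250 nM, guide at 750 nM and reporter at 250 nM.

4. Repeat the cooler settings with plasmid diluted to a few copies per microlitre. Take the one that consistently finds the lowest input in 40 minutes with negative controls, probably 46–48 °C. Below 46 °C is uncharted, so extend the range if 42 °C wins.

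5. Compare with qPCR on barley extracts and close relatives, since cooler reactions may misprime.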